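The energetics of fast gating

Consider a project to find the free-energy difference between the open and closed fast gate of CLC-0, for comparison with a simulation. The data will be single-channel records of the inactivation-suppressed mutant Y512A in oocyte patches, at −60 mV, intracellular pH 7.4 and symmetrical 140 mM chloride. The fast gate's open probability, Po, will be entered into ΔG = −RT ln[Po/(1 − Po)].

Y512A still closes both pores often, sometimes briefly enough to mimic the roughly 10 ms fast closures. Deleting only conspicuous gaps can thus lower Po and make opening seem too costly.

Record from C212S where possible. With either mutant, discard zero-current events exceeding 50 ms, removing them from total time also. The remaining times with zero, one and two pores open give Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂). This boundary is practical, though any shorter slow closures escape it. Calculate ΔG from the corrected Po.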